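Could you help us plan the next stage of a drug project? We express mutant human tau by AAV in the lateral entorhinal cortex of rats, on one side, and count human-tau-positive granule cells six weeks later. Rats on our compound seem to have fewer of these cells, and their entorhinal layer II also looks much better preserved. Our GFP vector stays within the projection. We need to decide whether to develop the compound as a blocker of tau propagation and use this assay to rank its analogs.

Most people would begin by ranking compounds on the drop in positive granule cells. That could select for neuroprotection alone. Dying terminals may release AAV that transduces granule cells, so anything that preserves the pathway could lower your count without affecting tau propagation. Your GFP control cannot exclude this, even at a higher dose, because its terminals stay intact.

1. Establish a toxic and a subtoxic vector dose. Calculate layer II survival as 100 times the injected-side count divided by the opposite-side count. Check lateral perforant terminals by zinc staining, since sprouting can hide losses in general synaptic markers.

2. Run four groups: subtoxic tau, toxic tau, GFP alone, and GFP plus toxic tau. The last matters most. Use the same capsid, promoter and six-week interval, and give both GFP groups equal total particles.

3. Examine the granule cells. GFP appearing only with degeneration means you should treat the spread as nonspecific and suspect vector release. Tau without GFP, despite degeneration and sensitive detection, favors protein transfer.

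4. Look for local synthesis by in situ hybridization for transgene RNA, and assay vector genomes in isolated granule cells. Hippocampal homogenate includes incoming axons and will mislead you. Tau without either nucleic acid supports transfer. This step matters because the case for vector release is indirect, and cells might simply absorb leaked GFP.

5. Evaluate every compound with pathway survival and source transgene expression alongside the downstream count. If counts fall as survival rises, reduced vector release remains a sufficient explanation, even with unchanged expression.

Hold off on ranking analogs as propagation blockers. If the granule cells prove to be transduced, move that question to a vector-free transgenic or aggregate-injection model. Meanwhile, report apparent pathway protection with fewer tau-positive target cells, and state that your data cannot separate protein transfer from vector transfer.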